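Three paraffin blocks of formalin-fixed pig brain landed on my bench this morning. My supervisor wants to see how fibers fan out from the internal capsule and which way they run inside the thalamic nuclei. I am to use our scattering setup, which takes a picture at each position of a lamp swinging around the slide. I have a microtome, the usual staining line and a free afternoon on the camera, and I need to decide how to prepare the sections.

Most people would start by putting the slides in xylene, assuming that wax is just background. I would get a convincing internal capsule that way, but the tissue would turn almost transparent, and orientations in the gray matter would fade into noise. I might even conclude that fibers end where my signal does. Staining would recover only some of it, whichever stain I chose.

So my first scan has to happen in paraffin. Computational scattered light imaging needs refractive index contrast, and the wax probably adds to it around fine fibers.

My plan is to float 5 µm sections onto glass and, to be safe, dry them below the melting point of the wax. I will bypass the whole staining line, including the alcohols and solvent-based mountant, and wipe the bare glass so that dust cannot create false signal.

Waxed tissue can be brighter by around an order of magnitude, so I must find a fresh exposure on it and lock that in. Then I will tilt the lamp to about 45° and collect a complete circle at 15° intervals. Each picture gets divided by a diffuser picture from the same position, blurred and normalized. Wherever a pixel has two peaks about half a turn apart, its orientation is (φ₁ + φ₂)/2, modulo 180°. Extra pairs mean crossings, although I cannot tell axons from other aligned structures.

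I will judge success inside the nuclei, looking for distinct pairs and smooth local patterns that reappear in the next section. Only afterward will I dewax, stain for nuclear boundaries and scan again, expecting the capsule's directions to hold. All three blocks will be compared in wax.

The case for this gray matter gain is still slim, and the explanation is unproven. Dewaxing one adjacent section will show me how much it matters in pig thalamus.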